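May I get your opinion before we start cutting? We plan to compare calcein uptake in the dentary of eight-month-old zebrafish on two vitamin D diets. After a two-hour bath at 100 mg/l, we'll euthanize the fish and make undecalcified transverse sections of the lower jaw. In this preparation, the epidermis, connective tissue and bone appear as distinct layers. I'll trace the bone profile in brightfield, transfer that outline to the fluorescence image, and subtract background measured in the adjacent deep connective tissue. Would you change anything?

Your measurement is suitable as it stands. Calcein readings from an adult zebrafish jaw can mislead when the measured region takes in skin, as a whole-jaw outline on an intact fish does. The bath stains the keratinized caps of breeding tubercles, and that variable signal can be mistaken for bone labeling. In your sections, the epidermis is visibly separate and lies outside both the bone outline and the background region, so the caps are not part of your measurement.

Cut sections of equal thickness at matching anatomical levels, and process the two diet groups together. Protect the slides from light, and acquire all images with the same unsaturated exposure. Have the person tracing the dentary work without knowing the diet.

For each section, subtract the connective tissue background from the mean fluorescence inside the bone profile. Average the sections from each animal to give one value per fish, and compare those values between diets, taking the tank arrangement into account. Go ahead and report the result as calcein labeling of the dentary.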